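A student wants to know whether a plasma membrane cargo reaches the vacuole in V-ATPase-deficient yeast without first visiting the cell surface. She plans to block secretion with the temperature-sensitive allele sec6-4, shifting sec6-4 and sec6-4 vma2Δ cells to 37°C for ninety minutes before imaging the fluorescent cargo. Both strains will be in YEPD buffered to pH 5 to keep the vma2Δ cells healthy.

**1. Why is the shift alone insufficient evidence of a block?**

Medium at pH 5 lets glc7-12 and rsp5-1 mutants grow at 37°C, possibly by easing their need for the affected proteins. If sec6-4 responds similarly, some cargo could still reach the vacuole by way of the surface.

**2. How should she check that 37°C is restrictive?**

She should spot ten-fold dilutions of sec6-4 and wild type on unbuffered YEPD and her buffered medium, then incubate at 25°C and 37°C for at least three days. Mutant growth at 37°C only with buffer shows suppression. Independent double mutants, recovered at 25°C, should be judged beside both single mutants on the same pH 5 plates.

**3. Would suppression rule out her experiment?**

No, because growth does not establish normal protein function. She should measure secretion directly, for example by following a newly made secreted protein, in her pH 5 medium with SEC6 controls shifted in parallel. She should start imaging once secretion proves blocked in both strains over the ninety minutes.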